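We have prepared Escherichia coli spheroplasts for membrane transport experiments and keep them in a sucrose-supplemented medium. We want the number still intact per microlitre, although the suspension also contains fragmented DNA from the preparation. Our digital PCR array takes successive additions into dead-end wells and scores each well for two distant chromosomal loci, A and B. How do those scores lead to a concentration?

Suppose wells independently receive averages of c intact spheroplasts, a free A fragments and b free B fragments. Poisson statistics give the fractions lacking A, lacking B and lacking both:

qA = exp(−c − a), qB = exp(−c − b), and q0 = exp(−c − a − b).

It follows that c = ln[q0/(qA × qB)]. Divide c by the suspension volume per well and multiply by the dilution factor.

However, c describes what was intact at the moment of partitioning. Premixing with reagents dilutes the osmotic support, and a spheroplast that bursts then feeds a and b instead, unless a long fragment retains both loci. The equations cannot distinguish this from earlier damage, and quick pipetting only shortens the exposure.

Partitioning must therefore come first. Partly fill the wells with spheroplasts in their supporting medium, aiming for c near 0.1. Then add PCR mix to reach 1x, and seal with oil. Later rupture leaves A and B together.

Confirm that the medium permits amplification. The benefit for spheroplasts is uncertain, so compare both loading orders with a microscope count.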